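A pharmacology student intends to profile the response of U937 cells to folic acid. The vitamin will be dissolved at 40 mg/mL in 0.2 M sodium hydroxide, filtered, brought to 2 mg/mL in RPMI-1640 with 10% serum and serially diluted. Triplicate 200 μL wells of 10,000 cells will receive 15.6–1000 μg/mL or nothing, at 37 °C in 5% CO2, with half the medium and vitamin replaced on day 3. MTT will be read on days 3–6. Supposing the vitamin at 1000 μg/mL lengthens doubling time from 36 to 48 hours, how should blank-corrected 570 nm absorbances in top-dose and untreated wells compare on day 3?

Living cells reduce MTT to formazan, so blank-corrected absorbance is approximately proportional to viable cell number, given similar activity per cell.

In 72 hours, untreated cells complete 72/36 = 2 doublings, rising from 10,000 to 40,000. Top-dose cells complete 72/48 = 1.5 doublings, reaching about 28,300. Even the untreated wells hold only 200,000 cells/mL, well below crowding and within the usual working range of the assay.

The untreated wells receive no sodium hydroxide, so it is worth checking whether the solvent could add an effect of its own. The top dose is a 40-fold dilution of stock, giving nominally 5 mM hydroxide and about 2.3 mM folic acid. However, the vitamin's two carboxyl groups have already neutralised about 4.5 mM of that base. The remaining 0.5 mM or so is easily buffered by RPMI's roughly 24 mM bicarbonate under 5% CO2, and the added sodium barely changes osmolarity. Folic acid is yellow and absorbs negligibly at 570 nm, and the day 3 feed comes too late to affect the preceding growth.

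The expected ratio is therefore 28,300/40,000, or 0.71. On day 3, top-dose wells should give about 71% of the untreated absorbance, a reduction of roughly 30%.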